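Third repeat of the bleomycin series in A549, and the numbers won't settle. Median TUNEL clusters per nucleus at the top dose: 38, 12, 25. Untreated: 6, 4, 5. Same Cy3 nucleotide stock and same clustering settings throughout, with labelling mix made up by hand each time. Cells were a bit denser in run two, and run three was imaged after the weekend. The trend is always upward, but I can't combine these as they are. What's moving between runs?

My best bet is the effective bleomycin dose, since the top dose varies threefold while untreated cells barely move, although low baselines can hide labelling differences.

1. Density is the leading suspect for run two, because crowded cultures get less drug per cell and cycle differently. I'll seed a fixed number, treat at 50 to 60% confluence in a fixed volume, and use single-use bleomycin aliquots.
2. Time to fixation could contribute, as many breaks are repaired within minutes. I'll wash with cold PBS and fix immediately.
3. Labelling may vary with hand mixing. Extra natural dNTPs or a short incubation can leave ends dark, probably because TdT adds dye nucleotides much more slowly. I'll prepare one batch of buffer and nucleotide, aliquot it and add enzyme just before use. I'll also test whether 50 µM Cy3 nucleotide with 10 µM total dNTPs for 12 hours at 37 °C, well humidified, raises counts while a no-TdT control stays low.
4. Weekend storage may have dimmed run three, so I'll image within a day.

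First I'll compare cluster brightness in the existing data. Dimmer clusters would point to labelling or storage, while fewer but equally bright ones could mean either treatment or unlabelled ends. Next run, I'll include two densities and a reference coverslip from one fixed, mildly DNase-treated batch. If that reference shifts between runs, the assay is moving.

Meanwhile, I can plot each run separately and analyse log medians with run as a block. Dividing by untreated won't remove the spread, as it still leaves about 6, 3 and 5-fold.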